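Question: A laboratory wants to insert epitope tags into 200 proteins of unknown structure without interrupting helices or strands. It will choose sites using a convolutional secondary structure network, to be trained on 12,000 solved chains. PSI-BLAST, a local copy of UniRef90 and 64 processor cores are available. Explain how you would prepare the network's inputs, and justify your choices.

Model answer: The task uses information from a group to make a position-by-position decision about one individual, so it matters how widely the group is drawn. Near neighbours reveal what variation that individual tolerates. Far ones increasingly contribute their own peculiarities.

In PSI-BLAST, the number of rounds sets that width. Later rounds add remote homologs whose helices and strands may start and stop elsewhere, which probably makes the profile a poorer guide to the query. The customary third-round profile can give up between one and two points of eight-state accuracy, and some of those errors could place a tag inside a helix.

I would therefore stack the profiles from rounds 1 and 2, a choice that rests on experience and does not follow from the argument alone. I would search full sequences, allow thousands of hits, and specify `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`. Each residue would receive 40 log-odds scores and its one-hot code. The scores would stay raw, because a sigmoid flattens the strong ones and may do slightly worse.

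Since laboratories obtain differing results, I would validate the stack against rounds 1, 2 and 3 alone, and raw against transformed scores, with several seeds, before selecting any insertion sites.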